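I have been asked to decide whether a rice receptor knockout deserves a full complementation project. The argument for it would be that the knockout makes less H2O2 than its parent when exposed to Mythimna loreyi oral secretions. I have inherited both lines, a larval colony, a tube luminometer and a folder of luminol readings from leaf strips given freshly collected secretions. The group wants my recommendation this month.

These readings come from two events in succession: the leaf makes peroxide, and luminol turns that peroxide into light. Secretions stimulate the first and suppress the second, even at 1:500. Both genotypes could look silent whatever the receptor does, so I cannot decide from the folder.

Could I dilute more? I would lose elicitor along with inhibitor. Could I heat the material? The inhibitor is unidentified but behaves like a small molecule, so that is unlikely to work. Above all, I need to dialyze.

I will collect from late-instar larvae fed on rice for at least three days and save a little crude material. I will spin the rest at 14,000 × g for 10 minutes at 4°C and note the supernatant volume. It goes, unheated, into 3.5 kDa tubing, overnight in a large excess of cold water with several changes. I will keep the inside fraction, measure its volume and freeze aliquots at −80°C. The spin, schedule and storage are just sensible defaults.

Before using plants, I will set up water, crude and dialyzed material at working strength, each with and without 2 µM H2O2, and read after five minutes. Recovery is (spiked sample − unspiked sample) / (spiked water − unspiked water). If the dialyzed value is well below one, I will dialyze longer and make my standards in that preparation. Next I will confirm that the parent responds to it.

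Rested strips of both lines will then get 1:100 final, which means adding (assay volume / 100) × (recovered volume / starting volume). I will measure these and water-treated strips beforehand and at roughly one, three and five hours, convert with an H2O2 curve, and subtract starting values.

A weaker burst in the knockout would support complementation. An equal burst would leave open a receptor for small elicitors lost from the bag, and my recommendation must say so.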